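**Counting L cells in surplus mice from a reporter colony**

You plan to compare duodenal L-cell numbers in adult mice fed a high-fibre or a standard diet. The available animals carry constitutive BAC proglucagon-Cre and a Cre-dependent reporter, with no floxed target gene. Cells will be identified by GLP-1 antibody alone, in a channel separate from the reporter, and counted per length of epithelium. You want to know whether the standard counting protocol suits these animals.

A Cre reporter permanently marks any cell that has recombined, along with its descendants, whether or not that cell now makes the hormone. With this driver, the marked cells in mouse small intestine include GLP-1-negative mesenchymal cells in the villus core. That causes trouble when reporter fluorescence is used to define L cells, or when Cre deletes a gene and the phenotype is credited to L cells. Such experiments need the lamina propria scored at the age under study.

**Check what depends on Cre.** In your design, neither the intervention nor the identification does. Diet is the treatment, there is no target gene to lose from stroma, and the antibody decides which cells count. Any fluorescent stromal cells lack GLP-1 and therefore stay out of the tally.

**Run the usual count.** Sample the same duodenal region in both groups, count GLP-1-positive epithelial cells, and divide by the length of epithelium examined in each mouse. Use the surplus animals and keep the protocol unchanged.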